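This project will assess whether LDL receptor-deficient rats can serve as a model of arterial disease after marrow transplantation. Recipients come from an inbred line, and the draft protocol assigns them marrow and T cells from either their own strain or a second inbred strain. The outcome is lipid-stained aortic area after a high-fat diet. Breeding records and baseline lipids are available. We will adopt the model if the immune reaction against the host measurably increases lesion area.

We will add a marrow-only arm for each donor, removing resident T cells if a pilot shows that marrow alone causes disease. The draft comparison is insufficient because the strains may supply macrophages with different tendencies to form plaque. In mice, a resistant donor background can apparently leave allogeneic recipients with less plaque than syngeneic recipients despite harmful T cells. The same effect here would make us reject a working model.

The primary estimate will be mean lesion area with mismatched marrow plus T cells, minus the mean with that marrow alone. The corresponding syngeneic difference, expected to be near zero, will only check the need for a mismatch. We will fit donor, T cells and their interaction, and adopt the model if the primary estimate is positive and convincingly exceeds the syngeneic one. Lipoproteins will be reported as a possible route of harm.

The mouse evidence is narrow, differs among laboratories and may not extend to rats. Before interpreting anything across strains, the analyst must compare the marrow-only arms. Rat doses will be established separately.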